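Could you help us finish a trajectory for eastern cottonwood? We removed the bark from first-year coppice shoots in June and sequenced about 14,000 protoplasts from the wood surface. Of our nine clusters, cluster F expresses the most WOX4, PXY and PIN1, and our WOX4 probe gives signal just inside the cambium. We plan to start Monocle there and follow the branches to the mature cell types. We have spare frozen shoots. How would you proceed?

Hold off on that root, because F could be ray parenchyma at the end of its lineage. Bark removal takes most initials, leaving rays that express your three markers. They also occupy the zone your probe stains.

First, and most importantly, laser-microdissect and sequence rays, vessels and fibers from matching internodes. Take rays only from the center of tangential sections to avoid fibers.

Second, compare every cluster with those references by whole-transcriptome correlation and by shared upregulated genes (adjusted P below 0.05, at least twofold). Assign identities where the two coincide. Rays should also express photosynthesis genes, while scarce ANT and PEAR1 would suggest missing initials and phloem.

Third, work backward from the three endpoints to candidate ray and fusiform origins, and root Monocle where meristem gene sets peak. If F matches rays, development should run toward it. Present the paths as hypotheses pending lineage tracing.

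Results elsewhere have been inconsistent, so check your cottonwood directly, including whether the WOX4 signal follows rays in tangential sections.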